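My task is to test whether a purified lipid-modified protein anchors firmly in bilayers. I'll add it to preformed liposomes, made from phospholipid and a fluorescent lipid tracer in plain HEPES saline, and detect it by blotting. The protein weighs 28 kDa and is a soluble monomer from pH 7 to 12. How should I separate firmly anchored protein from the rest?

Uneven liposome recovery is the obvious concern, but the tracer lets me correct for that.

I'll be calling protein anchored because it travels with membranes, so could it get there some other way? Cellular RNA, after all, can band beside virus shells and pass for their cargo. That kind of mistake requires unbound material able to survive the separation. Mammary organelles supply it: they're full of aggregated casein, and after carbonate some luminal protein still floats with them.

My liposomes contain only saline. The protein starts outside and stays monomeric in alkali, so there is no packed cargo to release and no aggregate to disperse.

The standard method will do. I'll treat with 0.1 M sodium carbonate for 30 minutes on ice, float the liposomes through sucrose, and report the protein recovered per unit of lipid.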